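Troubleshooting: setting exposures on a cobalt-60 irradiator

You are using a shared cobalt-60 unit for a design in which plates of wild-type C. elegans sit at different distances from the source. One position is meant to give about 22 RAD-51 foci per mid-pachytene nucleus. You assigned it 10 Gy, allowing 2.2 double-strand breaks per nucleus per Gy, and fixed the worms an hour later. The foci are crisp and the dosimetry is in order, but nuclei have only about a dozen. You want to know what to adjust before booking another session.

**Likely cause.** The dose is too low. At one hour, expect mid-pachytene nuclei to gain only about 0.7 foci per Gy, roughly a third of what break yields predict. Those yields come from crossover markers and mammalian cells. Fewer breaks may form, or some may be repaired quickly or without RAD-51, so the shortfall alone does not indicate failed staining.

**Remedy**

1. Recalculate from focus counts. Expect about 12 foci at 10 Gy and 25 at 30 Gy, including endogenous foci. Within that range, use dose in Gy ≈ (target foci − 5) / 0.7. For 22 foci, this gives about 24 Gy.
2. Arrange a pilot at 0, 10, 20, 30 and 45 Gy. Irradiate 22 to 24 hours after L4 and fix one hour later. Score at least six gonads per dose across two biological replicates.
3. Score only mid-pachytene, because premeiotic and late pachytene nuclei show fewer foci. Exclude heavily stained apoptotic nuclei near the transition to late pachytene.
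4. Count in deconvolved three-dimensional stacks with 0.2 micrometer steps. For merged tracks, divide track length by the mean diameter of one focus.
5. Interpolate the dose from your counts and confirm it in an independent batch. Report the result as foci, since the break number is unknown.
6. If location matters, trace stained chromosome axes and divide them into thirds. Normally about 80% of foci lie in the outer thirds, against 67% for an even spread. This bias is essentially lost at 60 Gy, so prefer 30 Gy or less.

**Limits.** These starting values come from one laboratory using cesium-137 and one fixation time. Results elsewhere are mixed, so let the pilot decide whether they apply to your unit. Recalibrate for other recovery times, imaging methods, tagged strains, and repair or chromatin mutants.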